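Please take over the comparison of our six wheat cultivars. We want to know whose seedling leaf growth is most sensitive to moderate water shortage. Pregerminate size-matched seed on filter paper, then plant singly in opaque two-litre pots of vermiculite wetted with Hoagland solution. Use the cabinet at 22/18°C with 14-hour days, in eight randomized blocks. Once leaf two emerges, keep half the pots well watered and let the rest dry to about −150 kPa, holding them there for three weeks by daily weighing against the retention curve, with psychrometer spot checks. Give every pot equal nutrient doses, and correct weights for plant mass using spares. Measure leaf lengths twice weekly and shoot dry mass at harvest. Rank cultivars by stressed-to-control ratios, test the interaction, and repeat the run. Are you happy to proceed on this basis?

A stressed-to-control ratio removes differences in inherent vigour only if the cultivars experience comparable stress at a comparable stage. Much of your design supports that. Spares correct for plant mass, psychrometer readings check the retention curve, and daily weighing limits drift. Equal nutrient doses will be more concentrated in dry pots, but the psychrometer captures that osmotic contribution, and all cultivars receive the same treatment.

Does drying change anything else that could slow leaves? In mineral soil it does, because soil strengthens as it dries, and impeded roots restrict shoot growth even when water is ample. Had you filled these pots with field soil, even a loosely packed loamy sand, the ranking at −150 kPa might largely reflect sensitivity to hard ground. We would then need resistance measurements and a separate test of impedance before attributing it to water.

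Your pots contain vermiculite, whose soft, compressible particles barely harden on drying. Roots should meet little resistance in either treatment, leaving water supply as the main difference. The pots will take time to dry, but the three weeks are counted at the target, and twice-weekly measurements show which leaves grew under stress.

I am happy to proceed as written, and to read a repeatable ranking as seedling sensitivity to moderate water shortage.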